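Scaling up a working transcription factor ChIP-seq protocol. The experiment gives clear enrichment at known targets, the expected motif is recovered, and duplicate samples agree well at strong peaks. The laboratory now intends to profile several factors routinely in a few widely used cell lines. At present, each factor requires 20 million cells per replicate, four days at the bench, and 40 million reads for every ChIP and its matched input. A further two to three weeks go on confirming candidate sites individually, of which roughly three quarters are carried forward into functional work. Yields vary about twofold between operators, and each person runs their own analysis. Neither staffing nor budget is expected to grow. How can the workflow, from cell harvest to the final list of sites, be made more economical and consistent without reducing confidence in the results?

The largest saving is to stop confirming every site individually. With known targets, the expected motif and concordant replicates, ChIP-qPCR adds little at strong peaks in open chromatin. Peaks outside it, mostly distal, are likelier to fail even at a strict FDR. First check whether the rejected quarter of past candidates can be predicted from peak strength, replicate agreement and overlap with public DNase-seq or ATAC-seq peaks for each line, and set thresholds accordingly. If closed sites mostly failed, require that overlap, except for pioneer factors, heterochromatin proteins or treatments that remodel chromatin. Then test only five to ten sites and two negative regions per new antibody, plus borderline sites destined for expensive experiments.

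Replace individual analyses with one versioned pipeline, such as ENCODE's, retaining two biological replicates, blacklist filtering and IDR at 0.05. Apply any accessibility filter here, saving dropped peaks since some will be real. Set common pass criteria for library complexity, motif enrichment and fraction of reads in peaks.

Next, downsample existing data. Around 20 to 25 million usable reads per ChIP usually suffices, provided your candidates survive. Sequence one input per cell line and chromatin preparation, shared across factors.

At the bench, freeze large batches of fixed pellets, keeping replicates independent. Standardise confluence, fixation time, sonication and antibody lots, and process factors in parallel on magnetic beads with a reference ChIP. Having operators process the same chromatin once will show whether their variation arises before or after shearing.

Finally, compare 5 and 10 million cells against the current 20 million. CUT&RUN can cut cells and reads further, but needs validating for each factor, so pilot it only if those costs still dominate.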